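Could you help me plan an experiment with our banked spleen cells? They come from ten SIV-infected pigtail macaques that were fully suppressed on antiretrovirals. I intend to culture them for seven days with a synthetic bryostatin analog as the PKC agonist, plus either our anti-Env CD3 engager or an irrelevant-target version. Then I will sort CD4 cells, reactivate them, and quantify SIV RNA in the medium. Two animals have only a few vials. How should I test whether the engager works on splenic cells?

The most useful change is to add vehicle and analog-only cultures for each macaque. A week with a PKC agonist can by itself weaken the response to reactivation. Where that happens, your two engagers could give the same RNA even if the active one can kill. This concern rests on limited human data, so you need to measure it with your compound and your animals.

First, prepare replicate wells of vehicle (V), analog (A), analog with irrelevant engager (C), and analog with anti-Env engager (T). Use the same total engager concentration in C and T, and keep antiretrovirals in all media.

Second, sort on day seven and reactivate identical numbers of live CD4 cells from every condition for three days.

Third, work out A/V for each animal. Flag any decrease larger than well-to-well variation, and commit to that cutoff before you look at T.

Fourth, inspect C/A. It should be about one, and a shift points to target-independent CD3 effects.

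Fifth, calculate the percentage reduction, 100 × (1 − T/C), with well medians, and use a rank test. Make sure C is high enough that a further decrease would still be quantifiable.

Sixth, show all ten animals, both pooled and separated by flag. No reduction in a flagged animal is inconclusive, whereas no reduction in an unflagged animal with ample signal is more informative. Never remove animals because of the flag. Add more if the bank allows, since masking in half would cut your average log reduction roughly in half.

For the two scarce samples, omit A and use C/V, as long as C/A looks close to one in the others. Be aware that noise in C then affects both ratios and can inflate the contrast between groups.

Bear in mind that less RNA is not proof of killing, and that proviruses induced only in the second round can obscure killing that did occur.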